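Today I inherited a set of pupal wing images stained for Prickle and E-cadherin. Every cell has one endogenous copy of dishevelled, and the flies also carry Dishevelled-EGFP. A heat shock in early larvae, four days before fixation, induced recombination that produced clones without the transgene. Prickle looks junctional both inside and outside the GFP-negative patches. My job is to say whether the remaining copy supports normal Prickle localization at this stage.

The main thing is to compare clone interiors with surrounding tissue in the same wing, and to treat each animal as one replicate. That pairing takes care of most variation in staining and age.

I did pause over losing tagged Dishevelled while untagged protein remains. When a nanobody suddenly pulls the tagged pool from assembled junctions, it can disrupt complexes dominantly, releasing Prickle briefly and affecting cells beyond the clone. But this heat shock only triggered recombination, four days earlier. The tagged protein was diluted and turned over as the cells divided, and nothing extracted it from pupal junctions. My question concerns the settled state, so the ordinary clone comparison at one stage will answer it.

1. I'll confirm that the wings are matched in age and imaging settings, and exclude saturated or folded regions.
2. I'll segment cells using E-cadherin and assign genotype from GFP, with the Prickle channel hidden.
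3. I'll set aside junctions on the clone border, since their signal comes from two genotypes, and choose nearby comparison cells in the same intervein region.
4. After subtracting background, I'll measure mean junctional and cytoplasmic Prickle, along with the strength and angle of its asymmetry.
5. I'll calculate inside-to-outside ratios for intensity and asymmetry strength, and the difference in angle, using one wing per pupa.
6. I'll report the paired effects with confidence intervals, having decided beforehand how large a change would matter.

If Prickle is junctional and polarized inside the clones, and the intervals exclude a meaningful difference, I'll conclude that the endogenous copy supports its localization as well as it does with the transgene present. If the signal falls, I'll report a dosage effect. The images I already have are enough to begin.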